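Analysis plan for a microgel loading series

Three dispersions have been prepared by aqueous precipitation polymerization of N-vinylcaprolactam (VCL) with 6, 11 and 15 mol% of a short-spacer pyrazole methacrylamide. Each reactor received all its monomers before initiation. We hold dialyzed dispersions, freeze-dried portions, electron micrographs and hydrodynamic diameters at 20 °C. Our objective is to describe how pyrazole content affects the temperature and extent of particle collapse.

The conventional analysis would plot collapse against feed percentage, which assumes that both monomers entered the particles. Comonomers of this type can crowd out VCL, roughly doubling their intended share and approaching purity near 15 mol% feed. Micrographs would not reveal this, so we will use measured composition throughout.

Each dried portion, of mass m in grams, will be analyzed by proton NMR in deuterated chloroform containing weighed benzyl benzoate. An isolated pyrazole resonance above 6 ppm will give comonomer moles as n = n_standard × (I/H)/(I_standard/H_standard), with integrals I and proton counts H. Taking M as the comonomer molar mass and neglecting crosslinker, we will calculate VCL moles as v = (m − nM)/139.2 and report n/(n + v).

Diameters at 20 and 50 °C will determine which dispersions merit full ramps. Any sample with constant size and no poly(VCL) resonances will be reported as lacking VCL, and no transition will be fitted. Replacements will use a long-spacer pyrazole methacrylate or, as a partial remedy, comonomer addition about three minutes after initiation.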